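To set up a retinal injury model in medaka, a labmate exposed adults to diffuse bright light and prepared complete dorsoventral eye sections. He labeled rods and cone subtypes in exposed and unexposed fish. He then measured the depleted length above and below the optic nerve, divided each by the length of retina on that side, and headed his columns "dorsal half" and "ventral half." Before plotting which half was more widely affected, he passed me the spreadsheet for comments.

An optic nerve head need not lie halfway along the retina, and any damage between it and the halfway point changes sides depending on which divider is used. In zebrafish, the nerve is ventral enough that a mainly ventral rod lesion can appear dorsal. I cannot assume the same offset or damage pattern in medaka, but his sections can reveal both. Dividing by each side's length offers no protection, because misplaced damage stays in the wrong column.

I asked him to trace each arc from its ventral margin, record the total length L, and set the boundary at M = L/2. For each subtype, he should mark where the lesion starts, a, and ends, b, using a fixed threshold against matching control positions wherever loss is graded. The ventral column becomes 100 × max(0, min(b, M) − a)/M, and the dorsal column becomes 100 × max(0, b − max(a, M))/M.

Plotting the borders, nerve and midpoint on one line for every fish will show how much damage, if any, his original columns misplaced.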